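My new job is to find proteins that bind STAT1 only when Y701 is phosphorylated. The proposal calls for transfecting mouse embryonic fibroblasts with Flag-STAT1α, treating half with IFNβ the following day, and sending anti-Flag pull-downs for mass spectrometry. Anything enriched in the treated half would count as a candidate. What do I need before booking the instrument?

Transfected STAT1 can already be phosphorylated in untreated fibroblasts, even those without IFNAR1. If mine is, the partners I want could bind in both samples and cancel out. I have only unquantified blots from one setting to go on, and STAT1-GFP stays unphosphorylated in resting U3A cells, so I should measure my own baseline.

My first choice is to immunoprecipitate endogenous STAT1 from untransfected cells. If I need Flag for yield, I'll run a pilot with untransfected, empty-vector and Flag-STAT1α cells, with and without an hour of IFNβ, blotting phospho-Y701 and total STAT1. A matching IFNAR1-knockout set will show whether any construct-dependent resting band is independent of that receptor, although knowing this won't clean up my pull-down.

If the baseline is high and induction weak, I'll reduce the plasmid toward endogenous expression. That may or may not cure it, so I'll repeat the pilot. I'll submit Flag samples only once wild-type cells show a low baseline and a clear rise. Otherwise, I'll scale up the endogenous pull-down.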